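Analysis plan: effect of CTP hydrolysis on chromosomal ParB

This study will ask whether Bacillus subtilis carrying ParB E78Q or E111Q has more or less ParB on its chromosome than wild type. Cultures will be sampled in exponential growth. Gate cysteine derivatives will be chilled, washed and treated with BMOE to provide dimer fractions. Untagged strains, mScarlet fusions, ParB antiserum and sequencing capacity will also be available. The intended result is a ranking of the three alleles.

The obvious analysis would rank alleles by dimer fraction, but in chilled cells that fraction does not report loading. Wild type barely cross-links despite bright foci and enrichment near parS. Both mutants cross-link strongly, and only mildly less without the eight strong parS sites, yet they have fainter foci and lower parS enrichment. Wild-type gates may be largely open within foci, or they may reopen during chilling and washing. The plan depends on neither explanation.

1. The primary measurement will be ChIP-qPCR with antiserum on untagged strains, because mScarlet mildly lowers enrichment. Amplicons will cover parS, flanking DNA and a distant locus.
2. For each amplicon, we will calculate ΔCt as input Ct minus immunoprecipitate Ct. With primers that double the product each cycle, enrichment is 2^(ΔCt at the target − ΔCt at the distant locus). We will compare alleles across independent cultures.
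3. We will image the fusions with identical settings and compare focus brightness as a cross-check. Both measurements will be described as local enrichment, since neither counts all DNA-bound ParB.
4. Before comparing totals, we will examine peak widths by ChIP-seq. Hydrolysis mutants spread further, so a lower summit alone does not establish less protein across the region.
5. Where widths differ, we will first try summing background-subtracted signal over each whole enriched region. This will be presented as a tentative relative measure, beside the full profiles.
6. Dimer divided by total ParB will be reported separately as gate closure in chilled cells, provided a separate E279C control strain cross-links. If it fails, we will correct the chemistry and repeat.

Using dimers as a loading measure would require clear separation with and without strong parS sites, followed by agreement with ChIP. These alleles do not meet that standard, so their occupancy ranking will come from ChIP, checked by imaging.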